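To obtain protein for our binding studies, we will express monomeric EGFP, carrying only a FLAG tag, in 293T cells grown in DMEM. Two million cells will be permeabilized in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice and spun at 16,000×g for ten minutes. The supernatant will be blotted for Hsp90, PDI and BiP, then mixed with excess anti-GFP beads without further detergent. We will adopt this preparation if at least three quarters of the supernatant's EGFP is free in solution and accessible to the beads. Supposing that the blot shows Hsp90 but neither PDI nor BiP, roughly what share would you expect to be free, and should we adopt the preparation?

The blot would tell us that cytosol came out and the ER lumen stayed behind, which isn't quite the same as showing that EGFP is free. We should ask what else could leave us with a green supernatant containing Hsp90 but no PDI or BiP.

The strongest candidate is cytosol sealed inside small plasma membrane vesicles or exosomes. These could survive 16,000×g, give exactly that marker pattern, and hide their EGFP from the beads. But we aren't shearing the cells, and ten minutes on ice offers little opportunity for shedding. Vesicles already in the medium mostly leave with it when we collect the cells. Those remaining have cholesterol-rich membranes, which are just what digitonin perforates, and their combined volume is tiny beside the cytosol of two million cells. They could hardly hold a quarter of the released protein.

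We might also be opening only some of the cells, since ten micrograms of digitonin is a modest amount for that many. Unopened cells would pellet with their EGFP, though, so we would lose yield without changing the free share of the supernatant. At under 30 kDa, EGFP should readily leave any cell that releases the much larger Hsp90 dimer.

That leaves protein that is outside membranes but aggregated or tied up with a partner. Monomeric EGFP folds well and is very soluble, and FLAG adds no signal peptide, lipid anchor or tendency to stick. Large aggregates would spin out, and the Hsp90 band reflects that protein's abundance in cytosol rather than any association with ours. With beads in excess, capacity won't be limiting, and residual digitonin at this level shouldn't disturb antibody binding.

We should expect roughly 95% of the supernatant's EGFP to be free and accessible to the beads. That figure is an estimate, but we can be very confident of clearing three quarters. Let's adopt the preparation as written.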